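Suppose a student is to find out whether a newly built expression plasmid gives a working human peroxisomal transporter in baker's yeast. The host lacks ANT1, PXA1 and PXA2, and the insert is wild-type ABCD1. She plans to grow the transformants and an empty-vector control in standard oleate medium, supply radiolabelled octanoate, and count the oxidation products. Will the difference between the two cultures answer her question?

Octanoate oxidation requires ATP inside peroxisomes, and whether a transporter raises it can depend on how the cells were grown. In this triple mutant, human ABCD2 and ABCD3 give a gain after growth on ethanol but appear inactive after growth on oleate. The student's insert, however, is ABCD1, which is detectable on either medium. On oleate she can expect a working construct to more than triple the background rate. She should keep her oleate cultures and judge the plasmid by its gain over empty vector.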